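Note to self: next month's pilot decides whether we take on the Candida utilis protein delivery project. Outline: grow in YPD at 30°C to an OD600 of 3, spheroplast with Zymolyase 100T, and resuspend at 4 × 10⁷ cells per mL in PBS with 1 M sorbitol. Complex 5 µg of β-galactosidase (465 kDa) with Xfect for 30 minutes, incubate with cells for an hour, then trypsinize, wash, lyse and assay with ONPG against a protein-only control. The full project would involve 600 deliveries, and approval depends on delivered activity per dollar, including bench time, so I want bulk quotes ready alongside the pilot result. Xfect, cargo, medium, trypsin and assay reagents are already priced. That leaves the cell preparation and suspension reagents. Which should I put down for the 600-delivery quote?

The quote depends first on whether spheroplasting is worth its cost, since intact cells would need no Zymolyase or sorbitol and less bench time. An Xfect complex approaching an intact cell meets negatively charged mannoprotein over a glucan mesh. The 465 kDa enzyme is already far larger than proteins that normally cross that wall freely, and complexing makes it larger still. A cationic carrier could simply stick there. Some uptake is possible, but nothing stated supports budgeting on it.

Once the wall is digested, the complex can reach the membrane, but the cell depends on osmotic support. The 1 M sorbitol provides this during delivery and must also be present during digestion, trypsinization and washing, or cells may burst and lose their cargo. The quantity quoted should cover all those volumes. Sorbitol is uncharged and PBS has ordinary physiological salt, so neither gives a strong reason to expect failed complexes. Candida walls are generally susceptible to Zymolyase, and cells at an OD600 of 3 in YPD should still be growing, so a second enzyme is not justified.

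The remaining risk lies in the activity used to judge value. Folded β-galactosidase can withstand trypsin, and complexes stuck outside the cell may be further protected. The protein-only control would miss this carrier-dependent carryover, which could make delivery look cheaper than it is.

Put down Zymolyase 100T, sorbitol and PBS, scaling to 600 deliveries from the pilot's consumption per preparation batch. Confidence is fairly high that these suit the protocol, and moderate that it is the most economical route. Before ordering, include an undigested aliquot in plain PBS in the pilot to test whether wall removal pays for itself, and give both preparations a control with complexes added on ice and processed immediately to estimate surface carryover.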